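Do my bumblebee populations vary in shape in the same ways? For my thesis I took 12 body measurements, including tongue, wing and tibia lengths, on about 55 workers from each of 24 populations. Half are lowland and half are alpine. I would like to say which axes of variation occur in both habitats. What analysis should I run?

Two samples with exactly the same underlying axis still yield different PCA loadings, because each includes its own noise. Their congruence often stays below the conventional .95 however you rotate, so don't read .89 as proof of a difference.

Standardize within populations and fit them all in one simultaneous component model, making some loading columns identical throughout and the others habitat-specific. Fix the total, then increase the number held identical. Stop before explained variance drops sharply, and report those axes as shared. Examine adjacent solutions too, since closely resembling axes can get merged.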